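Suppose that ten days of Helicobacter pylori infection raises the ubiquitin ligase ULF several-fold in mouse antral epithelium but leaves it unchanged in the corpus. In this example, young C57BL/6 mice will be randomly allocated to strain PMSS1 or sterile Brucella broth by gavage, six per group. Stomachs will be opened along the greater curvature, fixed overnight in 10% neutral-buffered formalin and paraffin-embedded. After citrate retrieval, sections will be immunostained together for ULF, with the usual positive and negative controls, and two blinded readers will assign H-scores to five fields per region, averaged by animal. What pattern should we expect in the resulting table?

The table will compare staining scores, so the question is whether anything other than ULF abundance differs systematically between infected and control tissue. Formalin fixation, retrieval and chromogen development all affect intensity. Here, however, the stomachs are opened, fixed alike and stained together, so these effects should largely cancel. Antrum and corpus may differ in background, especially over parietal cells, but each region is compared with the same region in controls. To mimic the proposed result, an artefact would have to follow both infection and region across animals, which processing variation is unlikely to do.

Inflammation could follow that pattern, because infiltrating cells may add their own staining or background. At ten days the infiltrate should be modest, and readers can distinguish it from glandular epithelium. Scoring only epithelial cells in well-oriented glands leaves little room for it to create or conceal a several-fold change.

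The error that does not cancel is the nonlinearity of the H-score, which combines ordinal intensity grades with percentages of cells and stops at 300. A several-fold protein increase need not produce the same ratio of scores. It would disappear only if control staining were already near saturation or both groups were below detection, neither of which is likely with a reasonably titrated antibody.

The expected table therefore shows clearly higher antral H-scores in infected mice than in broth controls, with similar, overlapping corpus scores in the two groups. As a rough illustration only, antral means might be 60 in controls and 160 after infection, while corpus means remain near their own baseline. Each entry should summarise six animal means, and the regional selectivity is best expressed as an infection-by-region interaction with regions paired within mouse. The result would indicate increased antral epithelial ULF, without measuring its exact fold change.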